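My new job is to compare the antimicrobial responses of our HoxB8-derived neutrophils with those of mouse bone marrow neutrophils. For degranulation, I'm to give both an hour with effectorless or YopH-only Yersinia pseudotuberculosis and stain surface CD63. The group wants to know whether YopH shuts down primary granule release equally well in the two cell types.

Equal staining needn't mean equal release. In HoxB8 cells, YopH blocks myeloperoxidase release but only roughly halves CD63 positivity, admittedly in separate assays with different inocula. I can't assume marrow cells follow suit.

I'll therefore read both from each well in three independent experiments. Resting CD63 can shift, so each cell type gets its own uninfected baseline. After subtracting it, I'll calculate inhibition against that type's effectorless response. Where the readouts agree, I'll keep CD63. Where they clearly don't, I'll confirm with elastase and compare the cells by cargo.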